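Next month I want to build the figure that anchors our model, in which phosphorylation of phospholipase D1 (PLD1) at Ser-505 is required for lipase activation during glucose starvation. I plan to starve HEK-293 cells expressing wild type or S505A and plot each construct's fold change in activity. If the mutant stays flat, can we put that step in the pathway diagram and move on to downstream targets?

You could end up claiming lost regulation when you had simply broken the enzyme. S505A is thought to lack basal activity, albeit only anecdotally, and fold changes would conceal that. Use S505Q, which blocks phosphorylation by AMP-activated protein kinase while preserving basal activity. Plot fed and starved activities with empty-vector values subtracted, at matched expression. Expect starvation to roughly double wild-type activity and leave S505Q unchanged. Add the step to your diagram once your mutant shows normal resting activity together with loss of both phosphorylation and stimulation.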